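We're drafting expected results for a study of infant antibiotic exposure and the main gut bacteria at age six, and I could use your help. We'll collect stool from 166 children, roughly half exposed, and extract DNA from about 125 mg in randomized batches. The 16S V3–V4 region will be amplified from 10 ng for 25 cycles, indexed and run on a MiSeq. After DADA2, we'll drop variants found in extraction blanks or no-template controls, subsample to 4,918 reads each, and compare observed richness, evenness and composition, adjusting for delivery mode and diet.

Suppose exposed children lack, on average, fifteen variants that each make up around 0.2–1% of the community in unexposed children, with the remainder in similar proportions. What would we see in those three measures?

I'm starting from what the sequencer counts, which is each variant's share of amplified 16S copies. Could 4,918 reads be too few to see these fifteen? A variant at 0.2% should yield about 10 reads, and one at 1% about 49. The chance of drawing none when ten are expected is roughly one in twenty thousand. Subsampling will miss many variants near 0.02% or below, but these are at least ten times more abundant, so depth won't hide their absence.

Next I wonder about the blank filter, since a real gut variant that leaks into a control would be deleted from both groups. To erase the contrast, it would have to catch most of these fifteen. Leakage mainly carries the dominant variants, and reagent contaminants contribute little against this much stool, so that seems unlikely. I'd still inspect the removal list, because deleting a dominant organism would alter evenness and composition. If exposure had no effect, randomized batches and a shared filter should leave the groups overlapping.

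Now I'll size the change. The missing variants total 3–15% of the community, perhaps 8%, so the survivors each rise by a factor of about 1.09. For an illustrative community with 100 variants and a Shannon index of 3.4, I get a fall in Pielou's evenness from roughly 0.74 to 0.71, which is small beside ordinary variation among children.

So I'd expect observed richness to be lower by close to fifteen variants in exposed children, with evenness little changed or slightly lower. Composition should shift modestly, most clearly in presence-absence measures such as Jaccard. The loss alone corresponds to a Bray–Curtis dissimilarity of roughly 0.08, well below typical differences between children, so I'd expect heavily overlapping ordinations, little variance explained by exposure, and much the same dominant bacteria.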